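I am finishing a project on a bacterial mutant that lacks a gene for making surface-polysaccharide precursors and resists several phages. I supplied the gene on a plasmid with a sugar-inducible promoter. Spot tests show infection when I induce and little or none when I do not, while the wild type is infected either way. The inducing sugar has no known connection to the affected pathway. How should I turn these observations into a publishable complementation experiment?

First find out what the inducer does to the mutant without the gene. Adding it changes both expression and the available sugar, and a sugar can reverse this kind of defect even when no bypass is known. Your wild type is already sensitive, so it cannot show this.

1. Prepare the wild type, the mutant with empty vector and the complemented mutant. Plate them side by side, with and without inducer. Putting empty vector in the wild type does not answer the question.
2. Spot a dilution series of each phage on all six lawns. Even phages that use the same polymer can behave differently.
3. Calculate efficiency of plating by dividing the test strain's titer by the wild type's titer on the same medium.
4. Begin with the induced empty-vector mutant, which matters most. If it remains resistant and the complemented strain is sensitive, the gene is responsible. If it is partly sensitive, assign only the additional gain to the gene. If the two are equally sensitive, the test is uninformative, and you should repeat it with a native promoter or a non-sugar inducer.
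5. Examine the uninduced lawns. Leaky expression is often enough for rescue, which supports complementation provided the empty vector gives none.
6. Plate the plain mutant with galactose and other sugars to check for medium dependence. If you repress with glucose, add it to the controls too, since it can alter infection.

Do not substitute a bulk polysaccharide assay for these plates. Too little receptor to register may still support plaques.

The evidence for this effect is qualitative and from one strain background, and not every mutant shows it. Inability to catabolize the inducer might lower the risk, but that is untested. If you do see sugar rescue, the deletion still matters, but its resistance depends on the medium.

For now, write that susceptibility returned in the plasmid-carrying mutant with inducer, and that an effect of the inducer itself has not been excluded.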